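Earlier exposure can blunt the very response that an experiment relies on. When flies receive electrical pulses at rising voltages, the first weak pulses can apparently suppress later seizures, possibly by depleting synaptic vesicles. A susceptible strain then seems resistant, although it seizes readily if testing starts at a high voltage.

Zebrafish larvae given a kinase inhibitor every day can regain the phosphorylation that it initially removed, possibly by making more kinase. A late sample can then make the drug seem ineffective. The mechanisms may differ, but in each case the subject's history shrinks the apparent effect.

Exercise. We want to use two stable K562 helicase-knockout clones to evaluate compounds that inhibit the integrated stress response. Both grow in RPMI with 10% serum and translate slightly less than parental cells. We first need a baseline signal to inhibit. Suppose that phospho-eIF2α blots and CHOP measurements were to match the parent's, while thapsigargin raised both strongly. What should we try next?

Solution. The measurement follows a long exposure, during which a response can recede. Life without the helicase corresponds to the weak pulses or daily dosing, and the stress markers to the effects that dwindled, here probably through feedback. We might thus discard usable clones as unstressed. Unlike flies, established clones cannot be tested fresh, so we must change the readout.

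Mild, chronic activation can escape these markers, and Phos-tag gels and RNA-seq too. Thapsigargin validates them only for large responses. Limited evidence favours measuring ATF4 translation.

Introduce a red reporter behind ATF4's two upstream open reading frames, with GFP driven by a second copy of the same promoter. Keep transduction below 50% and sort all lines identically. On four days, measure red/GFP in at least 5,000 cells per sample by flow cytometry. Accept the baseline as real if both clones reproducibly exceed the parent, the rise isn't merely falling GFP, and both ISRIB (500 nM, 24 hours) and helicase re-expression reduce it.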